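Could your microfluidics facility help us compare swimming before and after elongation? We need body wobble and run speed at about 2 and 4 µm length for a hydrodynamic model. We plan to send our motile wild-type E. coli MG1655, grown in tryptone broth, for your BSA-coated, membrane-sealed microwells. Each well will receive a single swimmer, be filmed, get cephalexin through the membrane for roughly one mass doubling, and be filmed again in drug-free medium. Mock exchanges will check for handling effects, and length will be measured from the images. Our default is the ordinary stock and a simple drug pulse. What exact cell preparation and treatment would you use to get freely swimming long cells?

Going from 2 to 4 µm is a modest change, roughly what a cell does during a normal cycle. Cephalexin blocks septal wall synthesis while elongation continues, so I would not expect the bending and poorly coordinated bundles of very long filaments. Flagellar number may rise with length, which your model should allow for, but that should not stop swimming.

Could the cells stick instead? MG1655 can make type 1 fimbriae, but you are selecting swimmers, coating with BSA and running mock exchanges. That gives me little reason to change strain. Your stock is also known to be motile, which removes the worry about poorly swimming MG1655 isolates.

The division cycle matters more. A cell already building its septum may finish dividing or bulge and lyse under cephalexin. Cells near 2 µm should mostly be young, though, and a single doubling limits their exposure. After washout, division can resume, but recovery and constriction should take longer than a short movie.

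I would therefore use your ordinary stock and simple pulse. Dilute an overnight culture 1:100 into tryptone broth, grow at 30°C to an OD600 near 0.4, and dilute gently for loading, choosing short cells without a visible waist. Film, then supply 20 µg/mL cephalexin in the same warm, aerated broth until length reaches about 4 µm, probably in 45 to 70 minutes. Exchange into drug-free broth and film within about five minutes. The timing is an estimate, but I am fairly confident that most cells will still swim freely.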